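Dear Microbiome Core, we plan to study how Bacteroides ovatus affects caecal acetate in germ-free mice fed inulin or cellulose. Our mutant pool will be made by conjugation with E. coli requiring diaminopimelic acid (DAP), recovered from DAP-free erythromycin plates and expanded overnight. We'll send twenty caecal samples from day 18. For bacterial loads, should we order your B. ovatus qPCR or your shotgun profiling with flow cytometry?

Thank you for describing how the pool will be made, since that bears on the choice. Two organisms go into the process, and you rely on withholding one nutrient to get just one out. Wherever purification has no backup, a remnant may pass through and grow in a host with no competing flora. A single-target measurement can then be accurate and still omit much of what matters.

In your study the remnant would be E. coli, which might live on sugars that B. ovatus releases from inulin. It can both produce and consume acetate, so it could widen or narrow the diet difference that you intend to credit to B. ovatus.

Please order the shotgun profiling with cytometry. Conjugation donors can survive antibiotic selection without DAP, possibly on traces of it, and be found in the mice, where our B. ovatus assay would never register them. Send germ-free samples and some donor for a spiked control, and we'll add extraction blanks. We'll calculate each species' load as its genome-size-corrected share of bacterial reads multiplied by total cells per gram.

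Before gavage, also plate the overnight culture aerobically with and without DAP. If donor grows, apply an independent counterselection and reassess purity and insertion diversity. Finally, keep some caecal material in glycerol, so that any E. coli signal can be confirmed by culture and donor markers before you interpret the acetate.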